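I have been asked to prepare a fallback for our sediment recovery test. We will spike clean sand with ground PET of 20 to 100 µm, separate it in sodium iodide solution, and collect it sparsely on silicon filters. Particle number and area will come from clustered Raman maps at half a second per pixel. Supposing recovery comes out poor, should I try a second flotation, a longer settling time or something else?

Both named options assume that the plastic never reached the filter. Yet our final measurement only credits a location if its signal is clear enough to be sorted. Any such rule removes the faint outskirts of objects, and sometimes entire objects, and the result looks just like physical loss.

Here the faint outskirts are the PET rims. A good extraction could appear bad, particularly by area, and I could spend weeks improving flotation for nothing. Fast Raman maps can underestimate both totals in this way. Not every lab finds that, so I need to test ours.

My first move will be to keep the filters and lay each map over a darkfield photograph. I'll rejoin patches belonging to one fragment and take longer spectra from visible particles that the map ignored. Dividing mapped area by the optical area of confirmed PET will estimate the map's own recovery.

For the extraction result, I'll count and size from the photograph, using local thresholds checked against hand-marked fields for both misses and false detections. Each particle gets about 20 s of signal near its centre, placed well inside the material if it is curved. I'll alter the flotation only if the confirmed optical totals also fall short of the spike.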